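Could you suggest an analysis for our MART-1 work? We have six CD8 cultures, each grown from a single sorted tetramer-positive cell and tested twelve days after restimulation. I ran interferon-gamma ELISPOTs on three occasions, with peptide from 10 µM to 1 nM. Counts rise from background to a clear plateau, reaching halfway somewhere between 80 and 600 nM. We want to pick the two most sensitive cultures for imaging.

Fit the curves and rank them by EC50. That ranking can mislead in polyclonal lines, where a few very sensitive clones add a low-dose tail while hardly moving the midpoint. Each of your cultures descends from one cell, however, so it contains no second clone for the midpoint to overlook.

1. Subtract the no-peptide count from each well.
2. For each culture and run, fit spots = top × C^h/(C^h + EC50^h), where C is peptide concentration and h is the slope. Let each culture have its own top, since the proportion of cells that secrete can vary.
3. Look over the residuals and confidence intervals to make sure the fits describe the data.
4. Average log EC50 over the three runs, and report the geometric mean with its spread.
5. Take the two cultures with the lowest values. If second and third place are within run-to-run variation, choose whichever grows better.

Your doses already cover baseline and plateau, so the existing plates are enough to make this choice.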